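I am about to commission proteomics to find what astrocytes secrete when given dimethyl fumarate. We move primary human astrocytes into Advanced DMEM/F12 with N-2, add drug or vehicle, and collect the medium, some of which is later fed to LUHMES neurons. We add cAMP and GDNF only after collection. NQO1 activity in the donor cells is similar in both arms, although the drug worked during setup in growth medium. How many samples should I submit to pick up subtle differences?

Hold the submission until you know that your two arms differ in Nrf2 activity. Your conditioning medium can activate astrocytic Nrf2 even without neurons, cAMP or GDNF. You may be comparing two already induced groups, and extra samples cannot recover the missing contrast.

1. Reproduce your conditioning density and schedule in growth medium, the current medium and Neurobasal with B-27. Apply vehicle or 40 µM dimethyl fumarate for about 30 hours.
2. Measure NQO1 within its linear range. Calculate B as each vehicle over the growth-medium vehicle, and F as drug over vehicle within a medium. Elevated B with F around 1 suggests a ceiling.
3. Establish that the elevation disappears with Nrf2 siRNA and persists with non-targeting siRNA.
4. Move to a base that keeps B near 1 and preserves F. Try Neurobasal/B-27 first, although the evidence is limited to NQO1 in one source of astrocytes, with 20 mM added KCl.
5. Check that your neurons differentiate in it, and discuss B-27's albumin with the proteomics facility.
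6. Run a secretome pilot, since secreted proteins may not follow NQO1, and size the submission from its effects and variance.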